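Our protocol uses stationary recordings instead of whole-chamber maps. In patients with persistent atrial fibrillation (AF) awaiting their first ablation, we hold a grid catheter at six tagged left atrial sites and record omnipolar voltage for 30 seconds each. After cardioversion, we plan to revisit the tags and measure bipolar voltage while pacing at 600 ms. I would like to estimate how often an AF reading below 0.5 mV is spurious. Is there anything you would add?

Add a pass at 250 ms, with the same pacing site and settings, checking for 1:1 capture and stable blood pressure. Holding the catheter still does not remove the rate difference. Tissue can read normally at 600 ms yet lose voltage near AF rates, so most of your apparently spurious sites will probably turn low again.

Score each low AF site as fixed if it remains under 0.5 mV with slow pacing, functional if it needs fast pacing to fall that low, or unconfirmed if both readings are normal. Only the last group has failed to reproduce.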